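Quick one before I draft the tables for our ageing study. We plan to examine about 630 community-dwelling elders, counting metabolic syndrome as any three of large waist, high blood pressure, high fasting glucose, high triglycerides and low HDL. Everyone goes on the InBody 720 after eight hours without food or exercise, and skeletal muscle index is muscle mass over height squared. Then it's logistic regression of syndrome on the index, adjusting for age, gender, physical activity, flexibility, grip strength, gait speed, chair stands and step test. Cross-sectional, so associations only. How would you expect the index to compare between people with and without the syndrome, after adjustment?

A participant arrives after eight hours without food or exercise, waits, and then stands on the electrodes. Meal and exercise effects have largely subsided, although some fluid moves into the legs during standing. Because the instrument infers muscle from body water, oedema or diuretics could shift the estimate. With a consistent routine, these effects should be modest in most community-dwelling elders and are unlikely to set the direction of the association.

What that body has experienced over the preceding years matters more. A person with metabolic syndrome is usually heavier, since a large waist is one criterion and the other four accompany adiposity. Every step loads the legs with that extra weight, and roughly a quarter of weight gained is lean tissue. As a rough illustration, someone 10 kg heavier at a height of 1.6 m might carry 1 to 1.5 kg more muscle, adding 0.4 to 0.6 kg/m² to the index, even though muscle makes up a smaller share of the body. Any muscle loss linked to insulin resistance would have to exceed that gain to reverse the comparison, which is unlikely on average.

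Dividing by height squared leaves this heaviness in the index, and none of the covariates measures weight or fat. The performance tests will not remove it either, because between two people with equal grip and gait speed, the one with more muscle is still usually the heavier.

The index should therefore be higher in those with the syndrome, with an adjusted odds ratio above 1. That would largely reflect body size and would not show that muscle is metabolically harmful. The tables should include a second model adding fat mass over height squared, available from the same scan, in which the association should shrink substantially and may vanish. Muscle as a percentage of weight will probably be lower with the syndrome, although that measure largely mirrors fatness.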